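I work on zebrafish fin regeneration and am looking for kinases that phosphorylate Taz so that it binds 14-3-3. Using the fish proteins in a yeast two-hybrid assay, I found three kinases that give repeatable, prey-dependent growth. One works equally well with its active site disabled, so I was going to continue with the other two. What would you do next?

Continue with all three, marking that one as undetermined. It could tether Taz to 14-3-3 well enough for growth, masking a real contribution from phosphorylation.

Put fish Taz into cultured mammalian cells with each kinase, its equally expressed disabled version, or empty plasmid. Measure phosphoprotein staining relative to total protein in immunoprecipitated Taz, and measure the share of input Taz that binds 14-3-3 beads. Pursue any kinase whose active version raises both readings clearly above both controls across replicates, even if its disabled version worked in yeast.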